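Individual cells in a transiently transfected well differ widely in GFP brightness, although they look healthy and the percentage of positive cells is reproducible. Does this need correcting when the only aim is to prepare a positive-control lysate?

No correction is needed. Cells take up very different amounts of plasmid during transient transfection, so brightness commonly spans a hundredfold or more within one well. Lysis averages this out, and healthy cells with a reproducible positive fraction indicate that the transfection is working well.

The most useful approach is to make one batch large enough to last:

1. Harvest 24 to 48 hours after transfection, along with untransfected cells as a matching negative control.
2. Rinse with cold PBS and lyse on ice for 20 to 30 minutes in RIPA buffer with protease inhibitors, using about 150 to 200 µl per well of a six-well plate.
3. Clear at about 14,000 × g for 10 minutes at 4 °C, pool the transfected lysates and measure the protein concentration.
4. For a western blot control, test roughly 1, 3 and 10 µg once, since an overexpressed protein can easily saturate the signal and obscure neighboring lanes.
5. Freeze single-use aliquots at −80 °C, labeled with the loading amount that worked.

Free GFP runs at about 27 kDa, and a fusion should run roughly that much above the untagged protein. If GFP is only a separate reporter, probe for the protein of interest itself. A clear band of the expected size that is absent or much weaker in the negative control means the batch is ready to use.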